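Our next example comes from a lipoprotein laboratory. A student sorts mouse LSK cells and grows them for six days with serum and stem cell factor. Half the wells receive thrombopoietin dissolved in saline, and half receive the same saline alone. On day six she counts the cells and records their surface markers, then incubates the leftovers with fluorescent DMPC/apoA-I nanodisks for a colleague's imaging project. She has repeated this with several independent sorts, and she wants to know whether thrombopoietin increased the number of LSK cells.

The usual approach is to divide treated wells by buffer wells, and its weakness is that it credits the protein with the effect of anything delivered alongside it. That matters when a protein rides on phospholipid/apoA-I nanodisks through days of culture. The disks alone can increase both total cells and absolute LSK numbers, with no detectable stabilization of β-catenin. You would not guess this from HDL's suppression of progenitors in fat-fed mice or LDL-stimulated cultures. The evidence is narrow and the mechanism unknown, so anyone delivering a cargo that way should measure the carrier's share with matched empty disks.

Now look at when our student's cells first meet a nanodisk. It happens after she has counted them and recorded their markers. Throughout the six days of growth, the only difference between her wells was thrombopoietin. The disks cannot have contributed to those numbers, so saline is the right control, and she can proceed as usual.

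First, she confirms from her records that both groups had the same starting cell number, added volume and feeding schedule. Second, she applies the same gates to both, selecting viable single cells and then those that are lineage negative, Sca-1 positive and c-Kit positive. Third, she multiplies each well's viable count by the LSK fraction of its viable cells. She reports total and LSK numbers together, because a population can grow even while its percentage falls.

Fourth, she averages replicate wells and divides the thrombopoietin value by the saline value within each sort. Finally, she makes a paired comparison across sorts and reports the ratio with its confidence interval.

If that ratio is convincingly above one, she can conclude that thrombopoietin increased LSK numbers. That is a statement about surface phenotype, and a claim about functional stem cells would require transplantation.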